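# Scoring root hairs in plants with activated proton pumps

When you measure root hairs in lines with activated proton pumps, acid growth theory predicts longer hairs, with strong buffer blunting the gain. Arabidopsis lines with C-terminally truncated AHA2 do the opposite. On standard ½ MS with 0.5 g/L MES, their hairs are shorter than wild type. With 10 mM MES, they are longer.

The reason is acidification of the weakly buffered medium. These roots export more protons, and lowering medium pH to 5.0 shortens even wild-type hairs. On standard plates, mutant hairs initially grow faster but stop about 100 minutes earlier.

Score hairs on 10 mM MES alongside standard plates, because the genotype ranking reverses between them.

## Procedure

1. Grow wild type and your activated line on both 0.5 g/L (about 2.5 mM) and 10 mM MES, starting both media at pH 5.7. Match potassium between them.
2. Measure fully grown hairs at the same seedling age. Test the genotype-by-buffer interaction with seedlings or plates as replicates.
3. To gauge the effect of acidity alone, start with wild type on a pH series from 5.7 down to 5.0. The series is working if hairs shorten progressively as pH falls.

## Where this applies

The effect holds for AHA2 truncations in young Col-0 seedlings on ½ MS agar with 1% sucrose, at 3.5 days on standard plates and 2.5 days on strong buffer. It isn't established for other ways of activating pumps, other buffers, other ages, soil or other species, so check before trusting a single medium there. Standard plates still show the expected increases in primary root, lateral root and mature root cell length.

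## Decision

If the genotype difference is unchanged on strong buffer, confirm with a pH microelectrode at the root surface that the buffer holds, then look for another cause. If it shrinks or reverses, keep both media and report the hair phenotype as dependent on buffering.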